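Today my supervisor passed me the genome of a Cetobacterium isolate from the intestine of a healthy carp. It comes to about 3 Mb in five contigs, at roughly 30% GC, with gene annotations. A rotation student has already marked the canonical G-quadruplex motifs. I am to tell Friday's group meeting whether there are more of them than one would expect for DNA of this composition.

I first have to decide what composition means here. An average of 30% GC could conceal G-rich patches a kilobase or more across. Motif probability climbs so sharply with guanine that those patches could supply most of the hits unaided. If I spread their guanines over entire contigs, I could get a many-fold excess that reflects nothing beyond patchiness.

I will still run a dinucleotide shuffle of each contig as my baseline. I will skip length × (GC/2)^12, which can undershoot severalfold at this GC content.

My verdict will come from a local null. I will divide the contigs into adjacent 1-kb blocks, shuffle each with its dinucleotide counts fixed, and reconnect them in order so that motifs spanning boundaries can be found. Nobody has shown that 1 kb is ideal, so I will also try 200 bp. A loss of signal only at that size would be ambiguous, because a motif's own guanines weigh heavily in a small block.

Each null gets 1,000 replicates, and I will rescan the real genome so that both strands are counted identically throughout. My p-value is (1 + replicates with at least the real count)/1,001. Expected counts may be tiny, so the slide will show raw numbers and log2((real + 0.5)/(null mean + 0.5)).

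I also want to see the patches, if they exist. With motifs masked, I will profile runs of three or more guanines in 200-bp bins out to 1 kb, scaled to their genome-wide density. A raised profile would discredit the baseline. Then I will look for recurring motif sequences and redo the test counting each once.

If the excess disappears locally, I will say that the motifs share it with their surroundings, though they might still function. If it persists, I will report enrichment of predicted motifs. Claiming selection would require alignments with close relatives, showing that guanine runs survive better inside motifs than elsewhere in the same regions. Neither outcome tells me what folds in the cell.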